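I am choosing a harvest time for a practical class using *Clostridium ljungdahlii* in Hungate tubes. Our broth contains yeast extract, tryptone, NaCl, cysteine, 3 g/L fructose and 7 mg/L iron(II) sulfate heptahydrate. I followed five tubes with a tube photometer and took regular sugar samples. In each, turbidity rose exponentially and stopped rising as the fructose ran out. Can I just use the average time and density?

Yes, use the averages. Such figures mislead when yeast extract and tryptone are the only iron sources, because growth then slows early while the cells go on steadily consuming sugar. Your broth receives about 25 µM iron from the sulfate, comfortably above the roughly 15 µM needed for 3 g/L fructose, and growth ends when the sugar does. Read off each tube's time and OD at that point, average them, and allow for their range in the timetable. Prepare the class tubes with the same medium and inoculum so that the timing holds.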